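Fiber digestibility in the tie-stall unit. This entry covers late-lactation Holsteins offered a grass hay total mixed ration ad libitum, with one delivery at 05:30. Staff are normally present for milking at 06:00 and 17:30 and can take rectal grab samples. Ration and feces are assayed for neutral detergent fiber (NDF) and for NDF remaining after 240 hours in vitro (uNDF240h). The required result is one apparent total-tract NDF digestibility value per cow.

The two milkings fall half an hour and twelve hours after feed delivery, close to the daily low and high of fecal uNDF240h. Because fecal NDF varies proportionally less, morning samples alone tend to understate digestibility, and evening samples alone tend to overstate it.

1. Collect at 17:30 and again at 05:30, as the next feed arrives. These 12- and 24-hour samples roughly balance each other.
2. If only one collection is possible, make a special visit at 13:30. The 8-hour value usually resembles the full-day mean.
3. Continue for three days to reduce day-to-day noise. Extra days cannot rescue a poorly chosen hour.
4. Using dry matter concentrations, compute digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Average paired results, and record their difference as the approximate daily range.
5. Verify the schedule in several cows against equal-dry-weight composites covering the clock every 2–3 hours, since its evidence base is small. Adjust it if differences repeatedly have the same sign.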